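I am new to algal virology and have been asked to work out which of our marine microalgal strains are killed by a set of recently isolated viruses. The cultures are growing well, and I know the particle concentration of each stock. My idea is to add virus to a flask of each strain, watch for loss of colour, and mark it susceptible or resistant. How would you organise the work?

Give every strain a soft agarose test as well as a flask test, and report the two separately. A virus can leave a flask green yet clear the same cells on a plate, so your design could understate its range. More rarely, only the flask responds. Support for this comes from one algal system, and running both will show how much it matters in yours. Checking just the isolation host is insufficient, because it usually lyses either way.

Keep the stock, starter, illumination and temperature identical. Pour actively dividing cells in 0.15% agarose, spot on 3 µl twice, and inspect a week later. Seed flasks with roughly 10^6 cells and 10^7 particles per ml, then compare chlorophyll fluorescence with controls throughout fifteen days. Where answers differ, retest with serial dilutions and look for single plaques.

Record changes in particle counts too, confirming increases on the isolation host against a cell-free control. Replace "resistant" with "no detected lysis" when both tests are negative. If an alga will not grow in agarose, try several liquid doses and confine your claim to liquid.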